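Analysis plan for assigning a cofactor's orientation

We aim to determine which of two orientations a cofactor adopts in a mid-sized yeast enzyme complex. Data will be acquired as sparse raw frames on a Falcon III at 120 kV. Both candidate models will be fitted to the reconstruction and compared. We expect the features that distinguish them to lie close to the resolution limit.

Because the assignment depends on the finest density, we will avoid all-centroid counting, which at this voltage degrades the information in events of at least five pixels. Each such event will contribute a weight of 1/N to all N of its pixels, and smaller events will retain sub-pixel centroids. Motion correction and every subsequent stage will use these movies, since that can yield around half an ångström, against roughly a tenth or less with inherited alignments. As the benefit is modest, we will assign an orientation only where the resulting density clearly favours it.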